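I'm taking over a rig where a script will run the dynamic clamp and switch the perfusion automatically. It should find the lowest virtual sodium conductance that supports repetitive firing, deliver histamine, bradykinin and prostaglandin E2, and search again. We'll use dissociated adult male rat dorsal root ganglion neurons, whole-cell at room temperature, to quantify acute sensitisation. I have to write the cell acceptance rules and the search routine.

The acceptance rule matters most. It would be natural to favour small, probably nociceptive cells, yet automation won't enlarge their response. Their threshold declines by no more than about a third, against half to two-thirds for medium–large neurons. Our aim isn't tied to C-fibres, so the script will require a diameter over 30 µm and transient baseline firing. I'll allow for roughly two in five never reaching repetitive firing.

One routine will serve both conditions. It adjusts steady current to reach −65 mV, brackets rheobase to 50 pA with 0.5 s pulses, and increases NaV1.3-like conductance until a 2 s rheobase pulse yields at least four spikes. It saves that conductance divided by capacitance.

Once the valve delivers the three mediators, each at 10 µM, the whole routine reruns, with no stored rheobase carried over. The search must start at zero added conductance and accept zero as a valid result during exposure. Zeros would break a log ratio, so I'll have it export the first threshold minus the second.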